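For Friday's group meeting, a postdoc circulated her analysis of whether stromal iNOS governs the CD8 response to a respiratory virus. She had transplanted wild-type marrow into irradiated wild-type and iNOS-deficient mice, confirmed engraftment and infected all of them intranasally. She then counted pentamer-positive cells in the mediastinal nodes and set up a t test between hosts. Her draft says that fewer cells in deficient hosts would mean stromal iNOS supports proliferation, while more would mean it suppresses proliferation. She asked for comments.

Testing one infected host against the other is customary, but it assumes that both recruited precursors equally well. After irradiation, iNOS-deficient hosts can fail to trap lymphocytes in inflamed nodes, a defect intact knockouts need not show. She could find fewer specific cells even if iNOS really restrains their division. The evidence is modest and the suggested vascular explanation untested, but without uninfected chimeras she cannot check.

I recommend repeating the experiment with an uninfected arm for each host type, plus infected and uninfected unirradiated mice of both genotypes. If numbers permit, she should also transplant deficient marrow into both hosts. Deficient-into-deficient mice would reveal whether the intact phenotype withstands transplantation.

A pilot should identify a harvest day before effectors exit, with blood and spleen sampled afterward. From an identical node set in every mouse, she should obtain total cellularity, bystander lymphocyte counts, and pentamer-positive numbers and frequencies.

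Her first figure should show fold swelling, meaning each group's infected geometric mean divided by its own uninfected geometric mean, for total cells and for bystanders separately. The group-by-infection interaction on log counts, with confidence intervals, provides the comparison. If deficient hosts remain near one while controls enlarge, trapping has failed.

Only with comparable trapping can her pentamer comparison speak to expansion. A rise in deficient hosts resembling that in intact knockouts would favor suppression by radioresistant cells, a category that includes some leukocytes. Swelling alone does not guarantee that chimeras behave like intact animals.

If trapping fails, the draft should say that the stromal contribution remains unresolved. Even equal counts could reflect weaker recruitment offsetting greater division, and plotting percentages would leave the unequal priming untouched. She could then explore stromal conditional deletion in unirradiated mice, which would need its own validation. Coculturing both stromal genotypes with fixed T cell and dendritic cell inputs would also bypass recruitment, although it may magnify suppression.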